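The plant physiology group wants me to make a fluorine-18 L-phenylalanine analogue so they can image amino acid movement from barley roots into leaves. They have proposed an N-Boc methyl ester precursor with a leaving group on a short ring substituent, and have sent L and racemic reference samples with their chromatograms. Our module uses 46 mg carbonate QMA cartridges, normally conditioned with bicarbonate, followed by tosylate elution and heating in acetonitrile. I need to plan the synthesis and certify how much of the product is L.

The alpha proton is my main concern. Hot base can remove it and scramble the stereocenter, and a Boc methyl ester could come out close to half D. Our tosylate eluent will hardly help compared with hydroxide, because it exchanges with basic anions on the resin and sends them into the reactor.

My most important decision is therefore to order the N-trityl tert-butyl ester. Its bulk probably hinders deprotonation, and trityl should acidify that position less than Boc. I expect almost complete retention, whereas Boc with tert-butyl would probably lose a modest share. These expectations come from limited experience with tyrosine derivatives, so I must verify them for phenylalanine.

I will prepare the cartridge with just 2 mL of water, since our usual bicarbonate treatment raises the eluate's pH. If anyone wants another conditioning, I will test it on unused cartridges, measuring the pH of 4 mg of tetrabutylammonium tosylate in 0.5 mL of water before and after passage. That only hints at basicity in acetonitrile and does not establish an effect on configuration. A nonbasic counterion would also require a yield check.

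After trapping the fluoride, I will wash with 0.5 mL of anhydrous methanol and release it with 4 mg of the tosylate salt in 0.5 mL of methanol. Drying takes 5 minutes at 60 °C under reduced pressure and argon. The precursor then goes in with 0.5 mL of anhydrous acetonitrile, initially for 5 minutes at 85 °C.

For certification, the racemate must first separate on chiral HPLC. Then I will integrate precursor and product peaks and use ee = 100 × (S − R)/(S + R). Should the esters overlap, I will heat them in 6 M HCl for 10 minutes at 120 °C, neutralize, and separate the amino acids on teicoplanin, treating a standard of known ee identically. A large drop would send me back to the protecting groups first.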